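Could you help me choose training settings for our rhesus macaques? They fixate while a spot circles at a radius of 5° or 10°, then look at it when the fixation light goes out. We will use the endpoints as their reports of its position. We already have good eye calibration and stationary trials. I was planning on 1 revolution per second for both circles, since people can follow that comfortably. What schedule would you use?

Your outer spot would travel at 63°/s, twice as fast as the inner one. In people, saccades at that speed fall about 30% short, although attention can follow up to about 2 rev/s. The shortfall seems to involve saccade programming, so it should not be read as perceived position. Choose speeds by gain, which is saccade amplitude divided by radius. The constants below rest on limited human data and need checking in your animals.

1. Express each condition as v = 2πRf, with R in degrees and f in rev/s. Start from gain ≈ 0.39 + 0.56 exp(−0.010v).

2. Decide the lowest gain g you can accept, and calculate v_max = −100 ln[(g − 0.39)/0.56]. I suggest 0.85, giving about 20°/s.

3. Convert with f_max = v_max/(2πR). That allows 0.64 rev/s at 5° and 0.32 at 10°. If the rates must match, use 0.32.

4. Pilot stationary spots intermixed with speeds of 10, 20 and 35°/s. Blank the spot at saccade onset to limit adaptation. Keep short saccades and make the reward window generous, because a tight window around the orbit would hide the undershoot.

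5. Refit the curve with animal random effects, or separately if you have very few animals. Linear-speed scaling is not settled, so test whether radius adds anything, then revise the ceilings.

6. Inspect each monkey's gain and peak velocity. Fit peak velocity = a√amplitude to its stationary trials, and look for moving trials below that curve.

7. Treat direction separately from amplitude. At slow rates on a large orbit, people aim about 80 ms behind the target, with a standard deviation near √[6.5² + (360f × 0.087)²] degrees.

Making the spot jump in steps will not cure the shortfall. A stationary goal on the orbit largely restores gain, but the endpoint then reports that goal. If you need faster motion, train a perceptual report with fixation held.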